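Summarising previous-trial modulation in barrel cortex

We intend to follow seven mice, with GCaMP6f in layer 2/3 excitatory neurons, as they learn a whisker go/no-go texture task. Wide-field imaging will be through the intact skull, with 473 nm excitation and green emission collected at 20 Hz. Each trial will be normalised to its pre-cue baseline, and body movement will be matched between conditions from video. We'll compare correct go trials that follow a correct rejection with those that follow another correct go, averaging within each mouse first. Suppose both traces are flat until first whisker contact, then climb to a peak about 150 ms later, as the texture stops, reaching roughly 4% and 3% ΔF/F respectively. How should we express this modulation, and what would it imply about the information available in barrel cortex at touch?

With a single excitation wavelength, I would first consider haemoglobin absorption, which can change green fluorescence by as much as your one-point difference. The timing argues against it, though. Touch-evoked vascular changes take several hundred milliseconds to develop and peak after a second or more, whereas your peak comes at 150 ms, as expected for GCaMP6f. A vascular tail from the previous trial should appear as drift before contact, and both traces are flat. A steady baseline offset of a few percent would rescale the response by only a few percent of itself, far short of a third.

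Movement is the other candidate. Matching body movement removes much of that concern, and the flat traces argue against substantial anticipatory activity. Fine differences in whisker contact could still contribute, so whisker tracking would be needed to place the mechanism within cortex, but the response would remain history-dependent either way.

I would report a peak difference of about 1 percentage point of ΔF/F, or a response about 33% larger after a correct rejection than after a correct go, giving the 4% and 3% values and the interval across your seven paired mice. Because the current texture and choice are the same, this implies that barrel cortex activity within about 150 ms of touch carries information about the previous trial alongside the sensory response. It appears as modulation of the evoked response, although baseline normalisation would hide any steady difference beforehand. The comparison does not separate previous texture, action and reward, and 33% is an amplitude change. Saying how reliably history can be read on single trials, or whether texture discrimination improves, would require decoding.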